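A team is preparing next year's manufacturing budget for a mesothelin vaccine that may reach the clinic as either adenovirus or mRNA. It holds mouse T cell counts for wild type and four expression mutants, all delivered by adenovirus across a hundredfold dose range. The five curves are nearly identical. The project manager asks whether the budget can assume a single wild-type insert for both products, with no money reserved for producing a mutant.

Each count arises from a chain of events: the vector transduces N cells, each makes an amount of antigen a, and T cells respond. Suppose the response is R = g(N × h(a)), where g is increasing and h, the stimulus per cell, levels off at H.

A mutation raises a to ka. If adenovirus already puts a on the plateau, both inserts give g(NH). Dilution mainly lowers N, so the curves fall together whatever the gain k. This model is a hypothesis, but it shows why the counts cannot settle the budget. Exposing k requires delivery that takes h off its plateau.

Therefore, compare the inserts as low-dose mRNA, beginning with a 1.5 µg prime and boost and adjusting until wild type is measurable but well below its adenoviral level. To detect an F-fold gain, use about 16(s/log10 F)² mice per group, where s is the standard deviation of log10 responses, adding animals for multiple comparisons.

Reserve mutant production money until those confidence intervals exclude a useful gain. Any reproducible winner will also need funds for tumour protection testing.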